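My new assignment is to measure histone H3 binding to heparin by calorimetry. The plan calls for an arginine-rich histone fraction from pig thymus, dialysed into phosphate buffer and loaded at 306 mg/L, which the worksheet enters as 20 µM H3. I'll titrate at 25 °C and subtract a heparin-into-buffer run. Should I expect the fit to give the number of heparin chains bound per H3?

I notice that the concentration covers a whole class of molecules, while the worksheet names just one. A measure that can't tell relatives apart adds them together, to the apparent benefit of whichever is named. I recall that ordinary qPCR may exaggerate how widely a thymic transgene makes its antigen, possibly because RNA from the noncoding strand gives the same product.

In my sample cell, the relatives would be H4, H2A and H2B. They are basic too, and should bind heparin, while the buffer run contains none of them. I suspect I'd get an average for a mixture, attached to an inflated H3 concentration.

I can't know that for a pig preparation yet. But its commercial calf counterpart, type VIII-S, shows mostly H4 and H2 variants by tryptic LC-MS/MS, with too little H3 even to be safely called enriched. So I'll submit our batch for LC-MS/MS and run a 15% SDS gel beside purified histones, which together should settle its makeup. Meanwhile, the worksheet will say 306 mg/L mixed histones, with the batch number. For binding per H3, I'll titrate recombinant or individually purified H3.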